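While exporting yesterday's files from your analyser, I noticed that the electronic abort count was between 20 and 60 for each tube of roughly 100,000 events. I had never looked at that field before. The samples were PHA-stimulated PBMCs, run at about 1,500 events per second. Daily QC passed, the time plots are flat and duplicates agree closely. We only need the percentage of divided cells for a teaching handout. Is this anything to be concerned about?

No, that's entirely normal. You lost 0.02 to 0.06% of events, far too few to affect your percentage of divided cells. Electronic aborts happen when particles arrive too close together for their signals to be processed separately, so a few are expected at 1,500 events per second. They would only deserve attention at a few percent of events, when you'd filter the sample and dilute it or run it more slowly. With QC passed, flat time plots and matching duplicates, you can use the results in your handout as they are.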